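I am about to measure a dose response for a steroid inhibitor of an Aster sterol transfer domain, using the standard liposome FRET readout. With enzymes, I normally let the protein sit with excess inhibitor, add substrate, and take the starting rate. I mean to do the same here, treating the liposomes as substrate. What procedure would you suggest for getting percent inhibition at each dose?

Add the protein last, after the steroid has spent two minutes with the liposomes. Aster domains preincubated with excess steroid can stall before transferring rapidly, and the stall grows with dose, so your enzyme routine risks inflating sustained inhibition. Reversing the order removes most of that delay, though inhibition remains incomplete.

Follow each dose for at least ten minutes and view the complete trace before fitting. Where transfer starts promptly, percent inhibition is 100 × [1 − v(dose)/v(vehicle)], using initial slopes minus their protein-free controls. Build the whole dose response with this order.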